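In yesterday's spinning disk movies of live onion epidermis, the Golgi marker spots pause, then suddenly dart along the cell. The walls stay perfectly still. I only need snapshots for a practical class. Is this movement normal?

Yes, this is normal. Plant Golgi stacks are driven by myosin along actin filaments, alternating pauses with runs of up to a few micrometres per second. The still walls rule out drift, and the movement is a good sign of healthy cells.

For sharp snapshots:

1. Keep exposures to about 50 to 100 ms, raising the laser power a little if needed.
2. Take a single plane just beneath the outer wall, where many stacks lie in focus together. Moving spots can appear twice in a z-stack.
3. Capture a short burst and keep the best frame.

There is no need to fix the tissue, and a fresh peel mounted in water will do. Save one of yesterday's movies for the class too, as it demonstrates organelle movement nicely.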